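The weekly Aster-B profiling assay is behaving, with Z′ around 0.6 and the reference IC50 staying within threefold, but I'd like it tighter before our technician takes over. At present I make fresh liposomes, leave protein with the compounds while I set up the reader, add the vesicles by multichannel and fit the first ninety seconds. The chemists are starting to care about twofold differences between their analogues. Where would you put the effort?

I'd put it into timing and addition order first. Your preincubation currently lasts however long reader setup takes, and Aster-B preloaded with a steroid can lag and then speed up, probably as compound moves into the membranes. If yours are steroid-like, the first ninety seconds may overstate inhibition. A Z′ of 0.6 is healthy, but resolving twofold differences also needs replication and side-by-side comparisons.

1. Record a few compounds for at least ten minutes. If they lag, give compound two minutes with the liposomes and add protein last, then confirm the lag has gone and re-establish your reference IC50.
2. Set up the reader first, equilibrate everything to assay temperature, and time the preincubation. If you keep your current order, use 30 minutes, comparing 15, 30 and 60 once to confirm that potency has settled.
3. Start only as many wells as you can read every five seconds or so, with a fixed mixing routine and delay. If vehicle traces bend within ninety seconds, shorten the window or use less protein.
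4. Run close analogues on the same plate, using duplicate ten-point curves on three separate days. Report geometric means with confidence intervals, plus potency relative to that plate's reference.
5. Make serial dilutions in DMSO, keep final solvent constant, and use single-use protein and reference aliquots.
6. Make liposomes from aliquots of one master lipid mix, with fixed extrusion settings. Check each batch's fluorescence and vehicle rate, since lipid concentration shifts the potency of greasy compounds.

Before handover, have the technician and yourself independently run the same six compounds. A standard deviation near 0.1 in log IC50 makes twofold calls reasonable with three or four runs. Watch for IC50s approaching the protein concentration, where your best analogues will look alike however well you pipette.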